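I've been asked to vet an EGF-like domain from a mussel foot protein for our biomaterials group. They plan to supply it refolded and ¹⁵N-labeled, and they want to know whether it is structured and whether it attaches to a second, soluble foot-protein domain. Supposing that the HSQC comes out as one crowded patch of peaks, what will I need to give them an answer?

Normally I'd read crowding as failed refolding and ask for another batch. The flaw is that usable protein can look like that. The worm domain TGM-D1 does, until it is run at 20 μM in 10 mM CHAPS, where its peaks disperse. For a mussel protein that is only a starting point, so I'll apply both changes and check whether the patch opens out. Since CHAPS might mask an interaction, I'll also request labeled partner and track its intensities and shifts without detergent, adding 1.2 equivalents of unlabeled domain. I'll request new refolding only if the crowding persists.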